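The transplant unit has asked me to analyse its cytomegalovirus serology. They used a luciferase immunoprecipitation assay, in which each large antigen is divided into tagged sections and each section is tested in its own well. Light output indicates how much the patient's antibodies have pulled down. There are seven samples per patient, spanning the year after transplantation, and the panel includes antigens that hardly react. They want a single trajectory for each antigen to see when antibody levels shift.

The easy route is to keep the well with the most light. But some patients will arrive with established antibodies, and a favoured section might already be precipitated as completely as the assay allows. Its counts could stay put all year while binding to other sections grows. The highest well would miss that growth, and verifying that the same section always comes first would merely make me more confident in a misleading line.

So my first job is to measure how well the sections track each other. After normalising and logging the counts, I'll take every pair of sections from an antigen and calculate their Pearson correlation over one patient's seven samples. I'll repeat that for everyone and average across pairs and patients, because individual estimates will be noisy. A strong antigen that scores no better than the barely reactive ones needs a closer look.

That look means plotting each section by date and checking raw counts against the assay's upper range. I am trying to separate a bright, motionless section with changing companions from a solitary responder with inactive companions. For a solitary responder below the ceiling, I can keep the maximum.

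For the first pattern, I'll calculate (x₁ + … + xₖ)/k from the log counts of all k sections, keeping that set fixed across dates. An undivided antigen needs no averaging. The bright section goes in too, since constant brightness doesn't make it an artefact. If the unit has irrelevant human monoclonals, showing that they fail to pull it down would help support that.

With four sections, a shared rise in the three weaker ones will appear at three quarters of its size, and a rise in just one at a quarter. I'll therefore set the averaged trajectory beside the maximum and the individual sections, and also report the dominant section apart from the others if change is still obscured.

I know of only limited array evidence for this problem, so these checks must tell me whether it occurs in our wells.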